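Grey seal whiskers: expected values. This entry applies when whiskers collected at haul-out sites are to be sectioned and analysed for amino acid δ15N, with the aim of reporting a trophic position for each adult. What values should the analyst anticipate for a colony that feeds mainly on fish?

Gaps between amino acids reveal trophic position only if they widen per step as assumed. Diet predicts about 4.

1. Watch for low glutamic acid–phenylalanine estimates, since Norwegian killer whale skin reads about two levels short.
2. Calculate 1 + (Pro − Phe − 3.1)/4.5, because this proline formula gives plausible values there.
3. Test it on whiskers from seals of known diet, since labs' results conflict and it can misrank species and diet groups.
4. If subtle differences escape it, try clustering multi-amino-acid profiles, likewise tested. Threonine is unreliable.
5. If level and order match, adopt the formula for this population's whiskers alone.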